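At the last base that aligns, FALCON-Phase cuts. This program separates a genome's two parental copies, and by default drops the unmatched ends of alternative sequences. Those ends probably reflect structural differences between the copies, so the tidy output understates divergence and can lack real genes.

A clearing spin can be equally costly. In extracts of infected leaves, microbial proteins associated with host vesicles are recovered mainly from a medium-speed pellet that is tempting to discard, probably because the vesicle coat used for capture remains on larger compartments. Both procedures define waste by a property that is linked to the thing sought.

**Worked case**

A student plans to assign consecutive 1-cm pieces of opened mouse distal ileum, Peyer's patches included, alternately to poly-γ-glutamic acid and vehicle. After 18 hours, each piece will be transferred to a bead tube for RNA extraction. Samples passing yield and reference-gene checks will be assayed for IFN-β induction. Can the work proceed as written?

The transfer defines waste as anything unattached, and attachment differs among cell types. Villi break away overnight, taking epithelium and immune cells with them. Like the unmatched ends and slower pellet, they would be thrown out unexamined. Although the evidence is sparse, they can carry the entire detectable response to this agonist. The student could report no induction, with every quality check satisfied by the wall.

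Two amendments are needed. First, pair pieces by patch status within each mouse, because villi from patch-bearing tissue can respond more strongly. Second, collect the medium with cold rinses of tissue and well, and spin it, starting at 500 × g for five minutes at 4 °C. Avoid adding this pellet to the bead tube: if villi supplied a tenth of baseline IFN-β transcripts, their fivefold rise would appear as 1.4-fold. Lyse it immediately as its own sample.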